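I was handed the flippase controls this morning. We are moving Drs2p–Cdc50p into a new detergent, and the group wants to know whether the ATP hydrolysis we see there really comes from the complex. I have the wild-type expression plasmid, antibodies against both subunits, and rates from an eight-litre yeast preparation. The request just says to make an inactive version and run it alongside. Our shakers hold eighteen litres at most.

My first thought is D560N in another eight litres, since removing the phosphorylation site must stop the pump. But that substitution drives down expression of Drs2p and Cdc50p together. I could finish with almost nothing, and any ATPase riding on the complex would have vanished with it. An inactive eluate would settle very little.

The choice of mutant therefore matters most. I will make E342Q my main control, because it cannot complete dephosphorylation yet holds on to Cdc50p and purifies as well as wild type. It should still form phosphoenzyme, so I will make D560N too, in case we need a phosphorylation blank.

Before booking shakers, I will grow small cultures of all three together and probe equal total membrane protein for each subunit. If both bands are already faint, adjusting the detergent or resin will not bring them back.

Next comes a pilot purification. Each lane must represent the same culture volume, with a wild-type dilution series alongside. Matching the lanes for Drs2p would conceal exactly what I need to see.

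From that gel I get r, the mutant's complex per litre divided by the wild type's, and I need 8/r litres. Our capacity rules out anything below about 0.45. I expect D560N to fall well short, but the evidence is only qualitative, so I will use my own measurement.

I will assay each preparation in phosphatidylserine, with and without phosphatidylinositol-4-phosphate, and take the difference as the complex's activity. Even a clean gel can hide a contaminating ATPase, so I will compare backgrounds per volume of identically prepared eluate. Concentrating a poor preparation to match wild type could multiply its background by roughly 1/r.

I will accept the control if both subunits are at normal levels, background is similar and lipid stimulation is absent. As an independent check, it should fail to restore growth of our drs2 deletion strain in the cold.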